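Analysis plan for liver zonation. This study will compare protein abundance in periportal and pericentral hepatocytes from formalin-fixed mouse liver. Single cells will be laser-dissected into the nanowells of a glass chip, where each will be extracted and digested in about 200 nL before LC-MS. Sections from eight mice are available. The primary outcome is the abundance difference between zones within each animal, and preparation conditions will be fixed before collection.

Extraction will use the platform's established buffer containing dodecyl maltoside (DDM). Omitting detergent is favoured when fixed tissue is processed in roughly 13 µL droplets hanging from Teflon, where adsorption is probably slight and DDM lowers identifications. These cells will instead sit in nanolitre volumes on glass, where surface losses are substantial, so the usual protection applies.

Because findings on detergent vary between groups, recovery will first be verified using spare cells and blanks. The buffer will then remain constant, and zones will be compared with the mouse as the replicate.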